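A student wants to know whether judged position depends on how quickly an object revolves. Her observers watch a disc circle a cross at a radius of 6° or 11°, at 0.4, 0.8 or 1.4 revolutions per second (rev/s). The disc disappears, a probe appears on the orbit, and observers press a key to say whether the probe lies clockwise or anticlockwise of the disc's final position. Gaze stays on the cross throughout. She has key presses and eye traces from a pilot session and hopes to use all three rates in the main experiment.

Saccades aimed at a revolving target land inside its orbit, even at rates that attention follows easily. Keep this in mind as you answer the questions.

Question 1. When does this fact restrict the speed of a display?

It does so when saccade landing points measure the moving target's position. Gain, which is saccade amplitude divided by radius, declines as the target speeds up, apparently following linear speed more than revolution rate. An experimenter who needs a gain of 0.85 would start with a ceiling near 20°/s, divide by 2πR to get the rate for radius R, and check it in a pilot.

Question 2. Must the student give up any of her rates for this reason?

No. Her observers answer with a key while looking at the cross. The undershoot appears to involve the programming of a saccade to the moving target, and no such saccade enters her measurement. The relevant bound is the usual attentional tracking limit of about 2 rev/s at either radius, and her fastest rate is below it. Slowing the display to protect saccade gain would only discard much of the range she wants to study.

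Question 3. How should she proceed?

She should keep all three rates and run an ordinary psychophysical analysis. First, she uses the eye traces to confirm fixation, excluding any trial on which it breaks. Second, she codes each probe's offset from the disc's true final position, counting offsets in the direction of motion as positive, and recodes the answers as ahead or behind. Third, she fits a psychometric function for each observer, radius and rate. Fourth, she takes the offset at which both answers are equally likely as the position bias, and the slope as an index of precision. Finally, she compares the biases across rates and radii, allowing for repeated measurements on each observer.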